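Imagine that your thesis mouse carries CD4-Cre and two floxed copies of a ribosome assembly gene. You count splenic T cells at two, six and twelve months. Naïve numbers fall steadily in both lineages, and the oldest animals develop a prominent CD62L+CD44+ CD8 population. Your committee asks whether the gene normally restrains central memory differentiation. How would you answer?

Tell them you must first find out whose descendants those cells are. A year of naïve cell loss gives the rare cells that never deleted the gene ample room to multiply, and multiplying in that space makes them look like memory cells.

The decisive experiment is allele-specific genomic PCR on sorted naïve, central memory phenotype and effector memory phenotype cells. Include CD4 as well as CD8, and young mice as well as old, because takeover need not produce a conspicuous peak.

Should both alleles appear, calculate r = 2^(−ΔΔCt) from floxed-exon qPCR, referenced to an unaffected locus and Cre-negative floxed cells. A cell can keep one copy or two, so an r of 0.4 would mean that 40 to 80% must come off your mutant count.

If the population is undeleted, your finding is mutant failure with compensatory outgrowth, which offers no support for the memory hypothesis. Pursue that failure by transferring young, verifiably deleted, dye-labeled naïve cells into Rag-deficient hosts. Check homing on day 2 and division on days 4 to 7.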